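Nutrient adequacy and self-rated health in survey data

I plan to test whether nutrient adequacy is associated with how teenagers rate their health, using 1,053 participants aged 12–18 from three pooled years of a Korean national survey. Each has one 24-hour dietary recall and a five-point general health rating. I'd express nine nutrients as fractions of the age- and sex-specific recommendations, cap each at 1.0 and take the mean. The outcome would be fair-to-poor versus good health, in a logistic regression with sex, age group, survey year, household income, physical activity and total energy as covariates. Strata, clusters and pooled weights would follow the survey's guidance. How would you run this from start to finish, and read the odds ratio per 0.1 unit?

Run it as the survey-weighted logistic regression you describe, and read the odds ratio as a cross-sectional association. A value of 0.90 would mean 10% lower odds of fair-to-poor health per 0.1 higher mean adequacy, among teenagers with the same energy intake and other covariates.

Stack the three years, rescale the nutrition weights as the guidance directs, and declare strata and clusters on the full dataset. Select adolescents as a subpopulation so that the standard errors retain the design information. Calculate the nine capped ratios, average them and multiply by ten, making one model unit equal to 0.1. Code the lowest three health ratings as 1, then tabulate weighted characteristics, missing values and outcome counts.

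Fit crude and adjusted models, showing the latter with and without energy. Adequacy rises with the amount eaten, so energy adjustment shifts the comparison towards nutrient density. Check linearity with a spline, then exponentiate the coefficient and its design-based 95% confidence limits. Predicted prevalences at scores such as 0.6 and 0.8 will help, because odds ratios are more extreme than prevalence ratios for common outcomes.

Is one recall enough? It cannot establish whether an individual is habitually deficient, but you are estimating a trend across 1,053 people. Day-to-day variation will tend to weaken that trend and is unlikely to create one. A clear association is therefore interpretable, while a null result leaves room for a modest link with usual diet.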